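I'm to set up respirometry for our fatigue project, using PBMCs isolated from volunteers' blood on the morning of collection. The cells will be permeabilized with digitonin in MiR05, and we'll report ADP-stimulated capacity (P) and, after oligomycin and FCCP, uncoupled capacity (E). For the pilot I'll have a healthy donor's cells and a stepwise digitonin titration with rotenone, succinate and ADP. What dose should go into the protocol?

Above all, I need to split the donor's cells and compare complete runs at my candidate dose and a lower one. The titration will rise and then fall, and limited evidence says its peak is too much for PBMCs, so it only brackets my choices. Excess digitonin puts E below P, a large excess lowers both, and too little leaves P below E.

I'll work promptly at 5 million cells/mL, starting within 3–6 µg per million cells. That range assumes 1 µg/mL oligomycin. Digitonin goes in with pyruvate and malate for about 15 minutes. ADP, glutamate and succinate then give P, and oligomycin followed by an FCCP titration gives E.

I'll flag E/P or P/E under 0.8 and read the rates too, since two depressed values can agree. If E lags badly at every dose, I'll try oligomycin at 50 nM or less and check for FCCP overshoot. Donors may differ, so flagged samples get retested at neighboring doses.

The protocol gets the dose where P and E are closest with both still high.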